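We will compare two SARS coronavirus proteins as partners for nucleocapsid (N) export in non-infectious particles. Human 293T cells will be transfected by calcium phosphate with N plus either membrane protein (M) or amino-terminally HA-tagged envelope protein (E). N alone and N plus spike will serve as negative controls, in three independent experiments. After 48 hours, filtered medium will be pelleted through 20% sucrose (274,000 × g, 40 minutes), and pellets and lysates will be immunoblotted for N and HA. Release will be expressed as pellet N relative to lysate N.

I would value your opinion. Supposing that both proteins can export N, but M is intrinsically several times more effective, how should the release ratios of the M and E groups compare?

Your ratio should track export efficiency provided that pelleted N is mostly in particles and the blots are within their linear range. Dividing by lysate N absorbs most of the variation in transfection and N expression, and your spin should recover small enveloped particles from either group.

One concern is the HA tag, since nine residues is an appreciable addition to a protein of only 76. To mislead you, it would have to create an export activity or substantially change the one E already has. However, it sits on the short luminal amino terminus, across the membrane from N, and leaves the transmembrane segment and cytoplasmic tail intact. A modest change in expression or efficiency is plausible, but tag-driven export is unlikely, as is a gain large enough to erase a severalfold gap. Untagged E would only be needed if you wanted a precise figure for the native protein.

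I also considered whether E could stress the cells enough to leak N, inflating its apparent release. That leakage would have to rival the particle signal after filtration and pelleting. The filter removes cells and large debris, most soluble N stays above the cushion, and your two controls show the background from N complexes and ordinary cell death. They would miss damage specific to E, but unless those cultures look clearly sicker at 48 hours, I would expect that contribution to be small.

Under your supposition, the M group should give a release ratio several times that of the E group, with E above N alone and N plus spike, both of which should be near background. HA-E should also be detectable in the E pellets, although the band may be faint. Background N could narrow the fold difference somewhat, while depletion of cellular N by efficient export could widen it, but the ranking should hold. I would run it as planned.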